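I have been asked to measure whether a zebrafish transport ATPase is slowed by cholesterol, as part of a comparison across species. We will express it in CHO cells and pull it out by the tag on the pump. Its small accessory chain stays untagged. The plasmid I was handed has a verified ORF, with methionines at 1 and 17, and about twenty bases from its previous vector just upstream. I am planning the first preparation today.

My temptation is to transfect this as it is. But suppose I see no inhibition. Would that be fish biology, or an accessory chain starting at residue 17? Those extra bases might push initiation downstream, and a tag on the pump would recover any shortened chain that still binds. Even a good structure would leave me unable to tell absent residues from moving ones.

I don't know that this leader does harm. Many don't, and support for the mechanism is slight. Still, removal costs one PCR, so I'll amplify with just a clamp, site and Kozak element ahead of the native start. I won't change residue two to improve the Kozak match, since that could itself spoil regulation.

I also need a deliberate Met17 construct, and I'll read both plasmids from the promoter across the far junction. Sixteen residues weigh about 1.8 kDa, so my gel must separate that. I want one band above the deletion, with mass spectrometry if it's unclear. Then I'll titrate cholesterol against both complexes and the pump alone. Three matching curves would send me back to the construct first.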